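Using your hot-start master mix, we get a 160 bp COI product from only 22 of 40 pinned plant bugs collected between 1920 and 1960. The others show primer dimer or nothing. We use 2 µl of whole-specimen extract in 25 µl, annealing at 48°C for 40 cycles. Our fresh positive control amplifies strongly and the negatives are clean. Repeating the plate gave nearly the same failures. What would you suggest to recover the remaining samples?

The most likely cause is that the 18 failures contain too few template molecules as long as 160 bp, so a shorter amplicon is your best chance. DNA in pinned insects of this age often averages under 100 bp. Your strong control and repeatable failures point to the extracts or primer fit rather than the master mix. Try overlapping targets of about 80 to 120 bp including primers, with 45 cycles.

Inhibition is the next possibility, since whole-specimen extracts can carry over pigments and other contaminants. To distinguish the two on one plate, take six failed extracts and run each at 2 µl, at 5 µl, diluted 1:10, and at 2 µl spiked with control DNA. Dilute that control until it gives only a modest band, and run it alone alongside, because a strong spike can hide inhibition. If dilution helps or the spike is suppressed, add non-acetylated BSA at about 0.4 µg/µl final, or repurify with a silica method that retains short fragments. If the spike amplifies normally, use more template and the shorter targets.

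Primer mismatch is also worth checking, especially if the failures cluster by species or genus. Compare your primers with sequences from related bugs, concentrating on the last few bases at the 3′ end, and use degenerate versions where they differ. A gradient from 45 to 54°C on a weakly positive museum extract will show the best balance between product and dimer. The dimer itself is mostly a symptom of scarce template, although reducing non-degenerate primers to 0.2 µM can help.

Keep extraction blanks and negatives in every run, and sequence the rescued products, ideally from two independent reactions, as extra cycles favour contaminants and damaged templates introduce base errors. For specimens that still fail, save the remaining extract for a single-stranded library and shallow shotgun sequencing, which can often recover COI from fragments too short for PCR.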